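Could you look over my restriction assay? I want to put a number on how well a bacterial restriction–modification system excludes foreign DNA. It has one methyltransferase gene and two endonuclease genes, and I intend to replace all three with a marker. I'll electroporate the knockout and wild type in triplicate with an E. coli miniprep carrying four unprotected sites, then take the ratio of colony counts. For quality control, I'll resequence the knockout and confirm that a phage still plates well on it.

That ratio could make an effective system look weak, or possibly inactive. A methyltransferase can keep a methylation-dependent nuclease switched off, so a knockout of all three genes may gain a barrier as it loses one. Your controls would not rule this out. Derepression needs no extra mutation, and a phage can plate well on cells that take plasmid poorly.

The most useful change is to leave the methyltransferase in place.

First, delete only the two endonuclease genes, keeping methylation intact.

Second, isolate your plasmid from both E. coli and the wild type.

Third, electroporate equal amounts of each into the wild type and the new mutant, keeping the pulse, recovery and plating the same across your replicates.

Fourth, convert the counts to transformants per microgram and analyse their logarithms. With the E. coli DNA, calculate:

fold restriction = mutant efficiency / wild-type efficiency

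DNA from the wild type is already protected, so its ratio should be close to one.

If you would rather use the three-gene knockout, test it before trusting it. Give it equal amounts of plasmid isolated from itself, from the wild type and from E. coli, using independent preparations. Should all three work about equally, your original design is probably fine for this plasmid. Should the E. coli DNA alone fare poorly, a further restriction–modification system is also a candidate. Should the knockout clearly prefer its own DNA to the wild type's, suspect a methylation-dependent nuclease.

To follow up a second barrier, express the methyltransferase in the knockout during growth for competent cells, and prepare empty-vector cells in parallel. Repression will show as better transformation by methylated DNA, with the knockout's own DNA working well regardless. In that event, describe the three-gene result as a net change in transformation, and take your figure for restriction from the endonuclease-only strain.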